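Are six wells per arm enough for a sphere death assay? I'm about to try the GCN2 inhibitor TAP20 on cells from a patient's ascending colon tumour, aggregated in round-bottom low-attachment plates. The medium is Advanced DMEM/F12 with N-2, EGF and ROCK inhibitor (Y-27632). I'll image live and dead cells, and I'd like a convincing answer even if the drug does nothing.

The usual way to strengthen a negative is to add replicates, but every one of yours would share an ingredient that hides the response. TAP20 kills core cells in floating patient colon spheres without added starvation, and growing them with Y-27632 removes that killing. The evidence is limited and labs' results differ, so see what your own cells do.

Spend the extra wells on spheres grown without Y-27632. After three days of formation, treat both sets with vehicle or 5 µM TAP20 for 72 hours, then score the cores against the corresponding vehicle. Inspect control viability, growth and compaction too. If omitting the supplement stalls or kills the controls, a negative leaves sensitivity undetermined.

When neither set responds, check TP53, test in monolayers that your compound blocks starvation-induced ATF4, and run HCT116 spheroids without Y-27632. With those controls working, you can report no killing at that dose and time.

Similar killing in both sets means you can keep your recipe. If only the set without Y-27632 responds, show both and don't claim resistance.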